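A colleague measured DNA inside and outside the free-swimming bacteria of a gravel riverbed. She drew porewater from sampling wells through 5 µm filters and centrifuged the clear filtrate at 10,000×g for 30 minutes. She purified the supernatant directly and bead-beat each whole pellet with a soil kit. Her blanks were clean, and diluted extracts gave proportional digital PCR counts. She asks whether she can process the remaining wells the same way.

Yes, she can. Extra separation deserves attention when sediment enters the bead tube, where grains can lose more DNA than their attached bacteria provide. That effect varies between labs and should be checked with whole-cell spikes if she ever extracts the bed material itself.

Here, filtration has already removed the grains, and her question concerns only free-swimming cells. Further washing would add handling losses. She should keep lysing whole pellets, retain her routine controls, and report copies per mL as copies per µL of eluate × elution volume ÷ mL of porewater.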